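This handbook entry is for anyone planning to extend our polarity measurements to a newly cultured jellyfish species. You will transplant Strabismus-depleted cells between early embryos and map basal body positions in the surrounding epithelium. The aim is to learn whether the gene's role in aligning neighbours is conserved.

1. Include grafts lacking only the knockdown. In Wnt3-depleted Clytia with a local Wnt3 source, protruding grafts themselves act as aboral poles, so check your species too.
2. Classify shape from uncompressed actin z-stacks before reading polarity. Scoring everything could mistake poor integration for gene function.
3. Record graft position and examine each side separately. In that Clytia system, Strabismus loss reverses only aboral neighbours, and not near the source.
4. Judge conservation from flush grafts far from the Wnt source, compared with equally flush controls.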